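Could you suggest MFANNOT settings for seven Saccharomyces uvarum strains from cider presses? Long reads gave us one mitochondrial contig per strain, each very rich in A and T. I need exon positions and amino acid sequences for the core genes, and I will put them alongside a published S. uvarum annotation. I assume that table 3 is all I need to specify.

You will need table 3 for translation, but give MFANNOT table 4. On table 3 it counts AUA as an initiation codon, and DNA as AT-rich as yours often has one in frame ahead of the real AUG. The resulting proteins look intact while being too long at the front.

Start by running each contig with `-g 4`. UGA still encodes tryptophan, and the stops are unchanged. Take the exon positions from that output, assemble each coding sequence, and translate it outside MFANNOT, for example with Biopython's `translate(table=3)`. Replace the program's own proteins with these, because table 4 assigns the wrong residues to CUN and AUA in your species. Label the exported features as table 3.

Next, put the published genome through the same procedure, since its starts may have the same problem. Align everything with curated homologs and make sure that the core genes begin at the conserved AUG. While you have the alignments open, look for shortened genes, readthroughs and intron errors, which will need separate correction.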